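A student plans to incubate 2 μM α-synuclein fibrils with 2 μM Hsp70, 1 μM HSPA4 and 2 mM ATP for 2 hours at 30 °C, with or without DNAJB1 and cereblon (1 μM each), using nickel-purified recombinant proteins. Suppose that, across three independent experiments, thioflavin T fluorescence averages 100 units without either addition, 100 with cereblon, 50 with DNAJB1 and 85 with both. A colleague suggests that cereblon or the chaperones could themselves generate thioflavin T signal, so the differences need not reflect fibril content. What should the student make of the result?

Thioflavin T can respond to aggregated proteins other than α-synuclein, so the colleague's suggestion deserves comparison with the numbers. Hsp70, HSPA4 and ATP are present in every mixture, and their direct contribution should largely cancel. A constant background from them would only make the fractional loss of fibril signal larger than it appears. Fluorescence from DNAJB1 would raise the reading, whereas adding it lowers the reading by 50 units. Cereblon would need to supply 35 units to explain the recovery to 85, yet it adds nothing when DNAJB1 is absent.

That last comparison assumes that cereblon's background is the same with and without DNAJB1. The assumption would fail if the two formed dye-binding aggregates only when together. However, those aggregates would have to yield about a third of the signal of the entire fibril mixture, within two hours at 30 °C and in the presence of active chaperones. That is possible but unlikely, and nothing here suggests it. A fibril-free mixture of all the proteins would check it cheaply.

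The pattern also fits the known chemistry, since DNAJB1 recruits Hsp70 to fibrils and HSPA4 drives the nucleotide exchange needed for disassembly. The student can reasonably conclude that cereblon inhibits DNAJB1-dependent fibril disaggregation under these conditions, reducing the signal loss from 50 units to 15, or by about 70%. Intrinsic fluorescence of the added proteins is a poor explanation. The result does not yet establish whether cereblon acts on DNAJB1 itself or on another step of the chaperone cycle.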